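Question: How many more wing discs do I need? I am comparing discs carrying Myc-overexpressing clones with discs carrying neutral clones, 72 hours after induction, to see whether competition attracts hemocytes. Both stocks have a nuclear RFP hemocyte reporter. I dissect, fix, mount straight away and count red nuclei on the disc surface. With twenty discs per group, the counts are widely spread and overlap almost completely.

Best answer: Before adding discs, titrate your washes. Discs sit in hemolymph and pick up a highly variable load of loose hemocytes, which direct mounting preserves. Recruited cells appear to hold on more tightly. Gentle washing therefore strips controls more than competing discs, and that unequal retention is what you want to measure.

1. Keep your nuclear reporter, since antibodies add many washes. If you must stain, tally every wash and agitated incubation, and check the whole protocol against the reporter.
2. Fix in 4% paraformaldehyde for 30 minutes at room temperature.
3. Start with three or four 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation. Static soaking may leave loose cells behind.
4. Most importantly, calibrate. Mount controls and a known recruiting genotype after each of zero to five washes, and after any full staining protocol. Plot counts per disc against wash number. Choose a point where controls are low and consistent but the recruiting discs keep cells, then use it unchanged on independent samples.
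5. Compare any negative result with that curve. High, scattered controls suggest too little washing. If even the positive control is nearly bare, you have probably washed too much. Force may matter as much as number.
6. Measure hemocyte nuclear area as a proxy for flattening. Competing discs should carry a population with larger nuclei, which you can look for in your existing images.

Report wash-resistant hemocytes per disc, along with the number, duration and agitation of the washes. This is not the total touching a disc in a living larva, and tighter adhesion is inferred rather than measured.

Most evidence comes from Myc competition, and results differ between labs, so let your own curve decide whether this works for your stocks.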